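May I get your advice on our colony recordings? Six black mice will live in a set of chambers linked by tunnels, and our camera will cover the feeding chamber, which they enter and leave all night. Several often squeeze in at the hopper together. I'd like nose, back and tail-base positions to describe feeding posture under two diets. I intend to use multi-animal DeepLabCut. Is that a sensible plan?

Yes, start there. Multi-animal DeepLabCut does drop keypoints when similar mice crowd together. For a fixed group that stays on camera, you can recover more correct points by drawing corrected identity markers onto the video and training a single-animal project with separate body parts for every mouse.

Your mice, however, come and go. A single-animal project outputs every named point, so with two mice at the hopper it would still predict positions for the four elsewhere. You would have to delete those predictions throughout the night. Multi-animal mode accommodates a changing number of visible animals.

Set up the project as you intended, labeling both solitary visits and busy periods. Six landmarks per mouse works, whereas only two risks failed track stitching. Train, track, and correct identity swaps within visits. Then hand-label some hopper scenes that were kept out of training, and divide correct points by all true points for the mice present. Count misplacements and wrong identities separately, and report these figures with your posture results.

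For this chamber, go ahead with multi-animal mode.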